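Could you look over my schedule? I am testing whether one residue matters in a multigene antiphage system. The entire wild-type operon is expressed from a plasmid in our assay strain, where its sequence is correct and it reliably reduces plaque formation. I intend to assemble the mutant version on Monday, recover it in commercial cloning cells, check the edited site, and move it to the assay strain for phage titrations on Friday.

Drop the intermediate strain and put Monday's reaction into competent assay cells. Commercial cloning cells may not tolerate an active defence system, leaving you with colonies whose operons are disabled elsewhere. Your check of the edited site would miss that, and the residue would wrongly appear essential. Get whole-plasmid sequences for several transformants, then keep and titrate on a verified one. Should you see a variety of inactivating changes, try another host early. How widely this problem occurs is unknown, so include a wild-type assembly. Damage in that too points towards the strain.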